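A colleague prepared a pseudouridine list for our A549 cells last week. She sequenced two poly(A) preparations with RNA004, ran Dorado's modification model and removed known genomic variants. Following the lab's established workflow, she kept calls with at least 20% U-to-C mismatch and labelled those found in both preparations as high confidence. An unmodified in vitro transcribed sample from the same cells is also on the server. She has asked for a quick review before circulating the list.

The mismatch requirement is the main fault and should be removed. It suits RNA002, whereas on RNA004 even saturated sites can fall far below it. Her list probably omits many real pseudouridines.

She should return to the calls before that filter and analyse the unmodified sample with the same model and thresholds. For sites with 20 or more valid reads, the score is (modified / valid) − the control's false-positive rate for the surrounding centred 9-mer. Valid means matching the reference and classified as modified or canonical, so C reads enter neither count. Sites scoring at least 20% are retained in descending order, with cautions for weak coverage, low complexity or another possible modification within five bases. Strong mismatch with little Dorado signal calls for its own test.

The confidence labels also need revising, because systematic errors repeat across preparations. She needs independent support, such as A549 chemical mapping.

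Her cover note should say that other laboratories' findings are mixed, and she should verify important sites locally with matched pseudouridine and uridine oligonucleotides.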